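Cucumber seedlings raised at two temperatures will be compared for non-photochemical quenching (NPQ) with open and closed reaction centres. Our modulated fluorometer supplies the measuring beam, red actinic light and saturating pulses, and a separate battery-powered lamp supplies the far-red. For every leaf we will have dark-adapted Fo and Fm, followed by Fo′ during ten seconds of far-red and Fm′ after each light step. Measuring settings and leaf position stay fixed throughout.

The analysis will compare Fo with Fo′ directly. That comparison needs a gain correction when a fluorometer's own far-red source raises its measuring-light output, making Fo′ too high. Our far-red comes from an independently powered lamp, so switching it does not drive the measuring LED, and no such correction will be made.

A constant photosystem I contribution will first be removed from each reading, as retaining it would understate quenching. Its size in our detection band is uncertain, so results will be shown for 25%, 30% and 35% of Fo.

Open-centre NPQ will be calculated as (Fo/Fo′ − 1) × Fm/Fo, and closed-centre NPQ as Fm/Fm′ − 1. The multiplier Fm/Fo puts them on a common scale. Without it, the open value in healthy seedlings would be a fifth of its proper size or less. We will use the recorded Fo′, since deriving it from Fm′ would force the two states to agree.

Growth temperatures will be compared at each light step, with the seedling as the unit of replication.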